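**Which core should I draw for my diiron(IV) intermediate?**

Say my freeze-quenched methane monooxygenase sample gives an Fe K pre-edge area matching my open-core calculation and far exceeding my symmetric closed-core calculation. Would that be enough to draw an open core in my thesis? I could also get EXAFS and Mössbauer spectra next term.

**Best answer:** No, that counts only against the particular closed model you tried. Make a closed core asymmetric, with a terminal hydroxide, and its computed area rises about fourfold into the open range. The number rests on one high-spin model, ruled out for this enzyme on other grounds, but it shows that areas can overlap.

Add asymmetric closed candidates, including that one, under the same calibration. Next term, pick the best simultaneous match to pre-edge, Fe–Fe distance and Mössbauer data. For now, write that the topology is unassigned.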